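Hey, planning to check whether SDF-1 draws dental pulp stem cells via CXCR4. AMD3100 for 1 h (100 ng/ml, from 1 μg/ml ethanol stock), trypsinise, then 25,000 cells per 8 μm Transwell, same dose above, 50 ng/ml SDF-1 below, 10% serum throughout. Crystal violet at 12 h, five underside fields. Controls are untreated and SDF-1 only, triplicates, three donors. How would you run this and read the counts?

Getting 100 ng/ml from a 1 μg/ml stock is a tenfold dilution, so your treated cells would sit in 10% ethanol, roughly 1.7 M. An hour of that, followed by more in the insert, will injure or kill many of them. Neither control gets ethanol, so counts would fall and mimic CXCR4 blockade whether or not the receptor is involved. Any effect of AMD3100 itself on general motility would be buried under that damage.

Make a stock of at least 1,000× from the water-soluble salt, match the vehicle throughout, check viability and add AMD3100 without SDF-1. Then, comparing donor means, infer CXCR4 dependence if AMD3100 removes the SDF-1 increase while sparing basal migration.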